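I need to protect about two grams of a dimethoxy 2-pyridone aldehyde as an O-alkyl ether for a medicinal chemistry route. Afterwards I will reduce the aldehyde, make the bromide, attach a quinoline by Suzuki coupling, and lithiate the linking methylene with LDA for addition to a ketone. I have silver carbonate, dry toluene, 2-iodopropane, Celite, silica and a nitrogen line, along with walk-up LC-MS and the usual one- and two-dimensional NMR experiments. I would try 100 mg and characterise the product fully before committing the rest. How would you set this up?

Silver carbonate favours O-alkylation, but it is also an oxidant and a base. Oxidation of your aldehyde is conceivable, though that generally needs aqueous alkaline conditions, so I would expect little in dry toluene. As a base it will turn some 2-iodopropane into propene, which the customary excess covers. The iodide could also alkylate nitrogen, but a secondary halide, a silver salt and a nonpolar solvent all favour oxygen. Released iodide might otherwise attack your methoxy groups, but here it precipitates as silver iodide.

The isopropyl group also has to behave through the later steps. It should survive reduction and Suzuki coupling, and unlike a benzyl ether it offers LDA no acidic methylene to compete with the one between your two rings. Hot, strong acid could cleave it, but ordinary cold bromination conditions should not. Its greater acid lability is also what should let you remove it ahead of the methyl ethers, although that selectivity will depend on the final molecule.

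LC-MS alone cannot tell you which isomer you have, but your planned NMR characterisation will. Expect the O-isopropyl methine carbon near 68 to 70 ppm, against roughly 45 to 55 ppm on nitrogen, with an HMBC correlation from its proton to just one ring carbon. The same spectra will confirm that the aldehyde survived.

Go ahead with the 100 mg trial. Stir it with about 1.5 equivalents of silver carbonate and 3 equivalents of 2-iodopropane in toluene at roughly 0.1 M, under nitrogen and a condenser, shielded from light, at about 80 °C. Follow it by LC-MS, probably overnight, then filter through Celite and purify on silica. Once the spectra confirm the O-isopropyl aldehyde, run the rest the same way.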